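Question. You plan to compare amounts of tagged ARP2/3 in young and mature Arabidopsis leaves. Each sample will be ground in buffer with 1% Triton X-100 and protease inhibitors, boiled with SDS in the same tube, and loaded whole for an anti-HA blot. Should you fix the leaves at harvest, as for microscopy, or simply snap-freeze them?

Model answer. A peripherally attached complex meets detergent before it is measured. That can make a protein seem scarce, because whatever comes loose leaves with the discarded liquid. It happens when aldehyde-fixed leaf cells are permeabilised for staining: ARP2/3 can wash out, despite resisting 1% Triton in microsomes. Staining therefore calls for the crosslinker MBS before and during fixation, and saponin is no proven substitute.

Such a loss, however, requires that something be thrown away. Here the buffer and tissue stay in one tube and go onto the gel together. Any subunit that Triton releases is still counted, and SDS is meant to dismantle the complex anyway.

Snap-freeze the leaves without fixing or crosslinking them. Grind and boil as planned, load equal total protein, and compare the bands.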